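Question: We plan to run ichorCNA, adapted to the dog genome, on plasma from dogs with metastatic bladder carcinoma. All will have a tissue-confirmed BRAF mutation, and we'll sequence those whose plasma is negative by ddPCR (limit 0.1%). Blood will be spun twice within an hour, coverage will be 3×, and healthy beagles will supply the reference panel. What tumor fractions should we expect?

Best answer: Dilution by white cell DNA is the usual worry, but your prompt double spin takes care of that. I'd look instead at using one marker to forecast a measurement of the whole. A marker can go missing while its source remains, and the second method has its own behavior near zero.

Doubling your BRAF limit predicts tumor fractions under 0.2%, which could be far too low. In people, ddPCR-negative plasma sometimes carries substantial genome-wide tumor signal, for reasons that aren't established. Separately, ichorCNA levels off near 5% in some datasets, while in others it reaches zero even with tumor DNA present. You could mistake a plateau for disease, or disease for an error.

In dogs these are only suspicions, so check. Allow for anything from zero to tens of percent, since the ddPCR limit is no ceiling. Sequence healthy dogs kept out of the reference panel, plus affected dogs independently known to have low burden, and see where they settle. Report values at that floor as unquantifiable. Treat those well above it as plausibly real, and compare their gains and losses with the dog's tumor tissue.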